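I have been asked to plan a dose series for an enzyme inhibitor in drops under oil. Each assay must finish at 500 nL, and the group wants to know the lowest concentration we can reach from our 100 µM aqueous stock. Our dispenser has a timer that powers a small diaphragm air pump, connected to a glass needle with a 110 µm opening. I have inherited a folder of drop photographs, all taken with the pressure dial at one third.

First I need to recalibrate at maximum pressure, with pulses of 10 ms or less. The lowest concentration is 100 µM × V/500 nL, so everything rests on the smallest repeatable V, and the inherited photographs could put it about twice too high.

Nothing leaves the needle until the pump has spun up and overcome the capillary pressure. A weak drive probably crosses that threshold at an uncertain moment, so it becomes dependable only with longer pulses and bigger drops.

I will keep the needle bare, start at 10 ms and subtract 1–2 ms at a time, photographing replicates in oil beside a scale. Each diameter gives V = πd³/6. When shots fail or scatter jumps, I will return to the last stable duration and confirm it with fresh drops of our stock.

If I reach 25 nL, the series can start at 5 µM, whereas 50 nL would mean 10 µM. I should allow roughly 15% scatter per shot. Minimum volumes may not transfer between devices, so I will promise no concentration before measuring ours.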